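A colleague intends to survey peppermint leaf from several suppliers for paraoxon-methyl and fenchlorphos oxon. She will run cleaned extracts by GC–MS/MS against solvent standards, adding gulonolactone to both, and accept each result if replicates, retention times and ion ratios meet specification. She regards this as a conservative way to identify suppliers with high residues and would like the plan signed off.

A quick result could make a contaminated supplier look acceptable while meeting every one of her criteria. Both oxons read about half their real level in Daikenchuto cleaned on C18 and aminopropyl, with 0.1% gulonolactone in extracts and standards. Whether peppermint does the same is something she needs to measure.

She should add the oxons at the residue limit to finished blank peppermint extract and to solvent, each with protectant. After the customary wait, she should alternate three injections of each and deduct any signal from unspiked extract.

An extract response under 70% of solvent rules out her curve for that oxon. A response of 70–120%, with relative standard deviation no greater than 20%, lets her keep it if leaf spiked before extraction does equally well against fresh standards. Other outcomes need investigation.

If the response is low, matrix-matched standards and standard addition are the first candidates, though neither has been confirmed to correct this loss. She should equalize standing times and test independent pre-extraction spikes throughout the reporting range. Sign off when those meet the same criteria.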